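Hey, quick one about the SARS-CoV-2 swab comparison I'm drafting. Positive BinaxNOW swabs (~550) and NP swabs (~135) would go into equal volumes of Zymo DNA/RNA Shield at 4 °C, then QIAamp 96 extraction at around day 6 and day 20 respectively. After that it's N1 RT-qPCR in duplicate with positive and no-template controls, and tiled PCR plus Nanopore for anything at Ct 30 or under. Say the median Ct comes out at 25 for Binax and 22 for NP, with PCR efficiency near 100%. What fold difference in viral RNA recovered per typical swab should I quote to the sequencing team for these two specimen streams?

At near 100% efficiency, each cycle is a doubling, so a three-cycle gap is 2³, or eightfold. With equal Shield volumes and the same extraction, that carries over to RNA recovered per swab. The NP swabs do wait two weeks longer, and any decay would shrink their apparent advantage. But losing even one cycle would mean losing half the target, and Shield inactivates nucleases and preserves RNA for about a month at room temperature. At 4 °C, with an amplicon as short as N1, the wait needs no correction.

Quote roughly eightfold less viral RNA from a typical positive Binax swab than from a typical positive NP swab.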